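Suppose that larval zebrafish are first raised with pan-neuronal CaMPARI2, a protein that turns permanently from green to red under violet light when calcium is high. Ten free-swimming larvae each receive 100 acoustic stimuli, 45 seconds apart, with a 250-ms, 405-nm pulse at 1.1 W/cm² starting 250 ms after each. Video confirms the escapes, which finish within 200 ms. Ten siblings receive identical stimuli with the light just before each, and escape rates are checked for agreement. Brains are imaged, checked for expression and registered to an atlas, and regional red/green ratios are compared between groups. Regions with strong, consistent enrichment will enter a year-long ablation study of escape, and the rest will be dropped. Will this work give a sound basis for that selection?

Both groups receive the same sounds and 25 seconds of violet light, so enrichment depends on what the indicator can record between 250 and 500 ms after each stimulus. That window follows the movement closely, but video times only the behaviour. It does not show when CaMPARI2 is most convertible, which could be earlier or later.

The direction is something only experiment reveals, and the evidence so far is slim. Convertibility tends to lag well behind a brief burst, so pulses beginning around 500 to 750 ms label more strongly, and vary less between fish, than those beginning at 250 ms. Calcium buildup and a slow change in the protein are suspected causes. Not every laboratory finds the same pattern, which makes it a risk to verify.

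I would not commit a year to this map, because early light could exclude real escape regions. Compare starts at 250, 500, 750 and 1,000 ms in roughly ten fish apiece, scoring known sound-responsive hindbrain regions chosen in advance. Then run the selection with the delay that labels them most strongly and reproducibly.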